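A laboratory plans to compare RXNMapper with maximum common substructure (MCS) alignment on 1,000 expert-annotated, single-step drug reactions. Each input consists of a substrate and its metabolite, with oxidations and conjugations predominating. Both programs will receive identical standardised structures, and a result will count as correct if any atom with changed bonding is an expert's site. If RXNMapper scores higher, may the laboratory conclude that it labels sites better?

Two features act together in this design. The inputs give no origin for some of the output, and the score charges nothing for surplus answers. A method that invents origins will report extra changes, and a test satisfied by a single hit will overlook them or even reward them.

The atoms without an origin are those supplied by oxygen and conjugating cofactors. RXNMapper may, for example, map a carbonyl oxygen onto a new hydroxyl, marking both the real site and the untouched carbonyl. That result earns full credit, so the laboratory could adopt the less accurate program.

The conclusion therefore would not follow. On unbalanced metabolic pairs, RXNMapper can lead on overlap while being exactly right only about half the time, against two-thirds for MCS. Its partly correct labels are roughly three times as frequent, probably because existing atoms are mapped into added groups, though the evidence for that explanation is only illustrative.

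The laboratory should report exact, partial and neighbour-only matches as separate fractions, and rank the programs by the first. It should include LocalMapper, which equals MCS despite also being a learned mapper. Finally, it should inspect the partial matches for substrate atoms placed in added groups, and keep MCS as its starting method unless another gives more exact labels.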